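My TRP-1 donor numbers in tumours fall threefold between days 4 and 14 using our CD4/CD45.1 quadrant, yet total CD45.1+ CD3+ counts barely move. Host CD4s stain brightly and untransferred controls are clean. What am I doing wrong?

Your quadrant is probably missing donors that have become CD4-dim or fully negative, as can happen with sustained antigen stimulation. Stable CD45.1+ CD3+ counts suggest they are still there, and bright host CD4 argues against digestion damage or poor staining.

- Regate your existing files on live, single CD3+ CD45.1+ cells, then overlay donor and host CD4 at both days. A downward donor shift or growing negative population supports this explanation.
- Stain for Vβ14, CD8 and CD11b next time to distinguish CD4-negative TRP-1 cells from expanded contaminants or myeloid doublets. Contaminants would call for a purer inoculum, as would proving CD4 loss rather than outgrowth of already negative cells.

If the cells are Vβ14+ and lack CD8 and CD11b, count donors by CD45.1 and only then split by CD4. Report function for both subsets, since the negative cells may be more cytotoxic and co-produce cytokines less often. Avoid CD4 bead enrichment, which would lose those same cells.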